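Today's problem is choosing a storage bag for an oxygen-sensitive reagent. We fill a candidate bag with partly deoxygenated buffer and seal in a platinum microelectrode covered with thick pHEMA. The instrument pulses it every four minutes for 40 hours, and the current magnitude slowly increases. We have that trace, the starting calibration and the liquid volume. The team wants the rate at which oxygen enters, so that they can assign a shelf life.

It is tempting to multiply the concentration slope by the volume and move on. Before you do, count the pulses. There were six hundred. With this kind of coated electrode, each can add roughly 0.1% to the signal, so sensitivity may have risen by more than half. Giving oxygen time to diffuse back offers no assurance against that. We could reject a perfectly good bag.

What should we do? Return the sensor to air-saturated buffer and see whether it reads higher than it originally did. Then redesign the run around a fresh sensor, with the interval at least the drift per pulse times the duration, divided by the drift allowed. For 2%, that is 0.1 × 2,400 / 2, or 120 minutes. Choose an allowance well below the rise you need to detect.

The tenth of a percent is not firmly established, so keep three control sensors on that schedule in protein-free buffer at constant oxygen and temperature. Only when the bag's rise clearly exceeds theirs should its slope go into your shelf-life calculation.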